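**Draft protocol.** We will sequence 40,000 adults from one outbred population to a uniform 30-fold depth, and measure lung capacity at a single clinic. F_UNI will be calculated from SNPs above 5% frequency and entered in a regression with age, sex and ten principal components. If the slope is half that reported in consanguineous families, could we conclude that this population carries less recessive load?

**Comments.** Missed heterozygotes are the familiar sequencing concern, but should be few at this depth.

The inference treats a shallow slope as biology, although the predictor only approximates the cause. Blurring a predictor also lowers its slope, especially where subjects truly differ very little.

Despite the sequencing, your score uses only common SNPs. If the load lies mostly in rare variants, as seems probable, their effect will be obscured by coincidental homozygosity, and an ordinary load could look light. This can occur with array calls, where F_ROH, the genome fraction in long homozygous runs, is preferable. Results vary between labs, however, and the extension to sequencing needs testing. Before drawing your conclusion:

1. Extract well-called genotypes at 250,000 or more standard array sites, without imputation or linkage pruning.
2. Call runs over 1.5 Mb, revalidating the settings against array calls in a subset, and divide total kilobases by 3,000,000.
3. Calculate var(F_ROH)/var(F_UNI). A value near 0.5 could explain the entire shortfall.
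4. Fit both scores together. If F_ROH carries most of the effect, use its separately fitted slope and interval for the comparison.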